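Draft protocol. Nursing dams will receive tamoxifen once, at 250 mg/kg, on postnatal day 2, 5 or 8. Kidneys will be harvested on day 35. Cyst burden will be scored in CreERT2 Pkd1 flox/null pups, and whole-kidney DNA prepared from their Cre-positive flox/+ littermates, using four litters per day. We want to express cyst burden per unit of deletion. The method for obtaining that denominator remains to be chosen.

Comments. A rearranged null allele could distort copy counts, but taking DNA from flox/+ littermates avoids this.

The harder matter is a denominator generated at several ages. Equal dosing doesn't guarantee equal effect in a maturing organ, and misjudging a small divisor greatly distorts the quotient. Your three days should give measured deletion of very roughly 30%, 8% and 1 to 2%, an unexplained decline well beyond what weight gain predicts. An estimate from dose and weight would inflate late deletion and make older kidneys seem more resistant to cysts than they are. Please add these steps.

1. Measure Pkd1 for every induction day by duplex droplet PCR, at 100 ng per 25 µL. Percent deletion is 200 × (1 − R/R0), where R is the ratio of copies inside to outside the floxed region and R0 is its wild-type value.
2. Find the noise from undeleted controls, and never divide by a value within it.
3. Confirm all ages with a calibrated recombined-junction assay, because retained excision circles can raise R.
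4. Plan day 8 around 1% deletion or less, merging wells for at least 100 junction positives.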